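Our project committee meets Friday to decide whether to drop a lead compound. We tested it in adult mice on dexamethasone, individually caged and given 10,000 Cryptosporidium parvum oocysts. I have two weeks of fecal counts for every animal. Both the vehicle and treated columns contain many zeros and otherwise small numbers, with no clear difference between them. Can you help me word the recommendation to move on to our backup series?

Tell the committee that efficacy is still unresolved. Your vehicle mice shed so little that even an active compound had little to reduce.

Individual caging is a plausible reason. In this model, nearly all mice kept in fours can be expected to shed, whereas around four in ten kept alone may never test positive, and output can drop tenfold or more. The evidence is narrow and does not establish how housing affects drug response, so it cannot show that your compound works.

First retest some stored samples, including negatives, by quantitative PCR to exclude a counting problem. Then pilot untreated mice in fours. If they shed reliably, repeat the trial that way, assigning whole cages at random. Mark the animals and separate them only for about ten minutes per pellet collection. Multiply the usual sample size by 1 + 3ρ, trying several values for the within-cage correlation ρ. Compare cage averages of each mouse's log(mean count + 1), zeros included. Decide the compound's future once the controls meet your planned shedding level.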